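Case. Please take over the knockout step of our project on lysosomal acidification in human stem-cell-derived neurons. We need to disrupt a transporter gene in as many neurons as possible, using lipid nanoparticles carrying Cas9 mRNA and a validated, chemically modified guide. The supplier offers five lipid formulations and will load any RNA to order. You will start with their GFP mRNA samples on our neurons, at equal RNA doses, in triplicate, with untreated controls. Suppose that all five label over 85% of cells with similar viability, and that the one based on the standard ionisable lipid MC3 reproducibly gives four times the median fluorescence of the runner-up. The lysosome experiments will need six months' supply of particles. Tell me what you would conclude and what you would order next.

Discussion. The GFP result would show that all five formulations reach most of your neurons and that MC3 produces the most protein from a short mRNA. Whether that makes it the one to buy depends on how closely this resembles the real job.

Brightness is a good guide when more protein means more benefit and the cargo stays similar. Knockout, however, is finished once both alleles are disrupted, so a dimmer formulation might edit just as many cells. That alone would leave MC3 a safe choice. The cargo difference is more troubling. Cas9 mRNA is roughly four to five times longer and must travel with a small guide that survives until the protein appears. Packaging and release of that mixture can vary between lipids, so the ranking could reverse. Your guide's validation and modifications make poor activity or rapid decay less likely, but say little about its packaging.

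Could MC3 simply be toxic, or its lead be noise? Similar viability and reproducibility argue against both. Yet living neurons need not have normal lysosomes. Ionisable lipids become protonated in acidic compartments and release RNA by disrupting their membranes, so the brightest formulation might also disturb your organelle most. I also know MC3 to be slowly degraded. Dividing cells dilute such a lipid, whereas your neurons cannot. A lasting pH shift is only a risk, but it could mimic or mask the transporter phenotype.

I would therefore conclude, with confidence, that we have five working delivery vehicles and no winner yet. My next order would be small batches of all five containing Cas9 mRNA and your guide, ranked by the frequency of disruptive alleles on sequencing in your neurons. I would include matching particles with a guide against a harmless locus, and compare their lysosomal pH with that of untreated neurons at the time you intend to run your assays.

The six months' supply should then go to whichever formulation edits best while leaving control lysosomes unchanged, even if it was the dimmest with GFP.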